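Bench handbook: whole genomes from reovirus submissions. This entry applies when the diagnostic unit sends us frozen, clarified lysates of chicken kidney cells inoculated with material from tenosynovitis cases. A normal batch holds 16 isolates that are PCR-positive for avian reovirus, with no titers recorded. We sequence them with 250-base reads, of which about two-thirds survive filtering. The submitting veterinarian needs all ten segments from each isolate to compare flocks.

Chicken RNA dominates these samples even after Capto Core 700 and reovirus-targeted single-primer amplification, which typically leave 1–5% viral reads.

1. Treat the lysate twice with resin and extract RNA from the unbound fraction. This removes small contaminants, but large host RNAs probably escape.
2. Always deplete rRNA before reverse transcription, because this usually makes most reads viral. Hybridize DNA probes for chicken 18S, 28S and mitochondrial RNAs, apply RNase H, clear the probes with DNase I, and purify with beads. Adding Benzonase offers little more.
3. Make cDNA, run the targeted amplification and build libraries.
4. Allocate 200 × 23,500 / (250 × 2/3 × viral fraction) reads per isolate. Because yields vary, assume 10% (280,000 reads), or 50% (56,000) after plaque purification, and add a pooling margin.
5. Check these provisional fractions by mapping a pilot of real submissions. Vaccine controls can look good even without depletion.
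6. Subtract host reads, assemble, and look for about 30× on all ten segments, since a high mean can conceal gaps.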